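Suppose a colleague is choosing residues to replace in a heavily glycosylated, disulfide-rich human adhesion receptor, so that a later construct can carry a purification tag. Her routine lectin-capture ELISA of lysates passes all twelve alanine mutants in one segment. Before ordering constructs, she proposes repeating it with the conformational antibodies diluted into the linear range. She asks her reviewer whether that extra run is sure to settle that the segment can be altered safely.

No, although the titration is worth doing. Without it, a nearly saturated assay could conceal partial binding losses and steer her toward a poor site.

In a viral envelope protein with similar features, mutants can pass ELISA while appearing globally misfolded by flow cytometry of fixed, permeabilized cells. That is a risk for her receptor. Saturation is only one possible explanation, so dilution may leave such a gap intact.

She should split replicate transfections of the twelve mutants between ELISA, at both old and new dilutions, and flow cytometry after 4% paraformaldehyde and 0.1% saponin. Wild-type, mock, misfolded and expression controls belong in each. After mock subtraction, a mutant is suspect when every conformational antibody gives less than half the wild-type signal.

Agreement lets her keep the ELISA, using the diluted conditions if those were needed to reach it. Lasting disagreement makes a mutant format-dependent, since neither assay is the proven judge. Even a double pass can conceal lost function. She should shortlist positions that pass both ways and test adhesion before committing to a tagged construct.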